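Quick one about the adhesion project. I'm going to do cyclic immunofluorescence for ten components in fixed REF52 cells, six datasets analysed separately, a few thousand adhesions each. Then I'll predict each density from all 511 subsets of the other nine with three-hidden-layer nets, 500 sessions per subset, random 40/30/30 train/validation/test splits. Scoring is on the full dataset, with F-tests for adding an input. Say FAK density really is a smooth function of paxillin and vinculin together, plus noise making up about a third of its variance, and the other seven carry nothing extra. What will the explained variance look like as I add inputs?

A net trained on squared error approximates the mean FAK density for a given set of inputs. It can recover whatever those inputs determine, but it can't predict independent noise in new adhesions. In your scenario, that sets a ceiling of about two thirds of the variance.

Could the nets themselves distort the curve? Underfitting is unlikely, since three hidden layers of reasonable width can easily represent a smooth function of two variables. Overfitting deserves a thought because the full-dataset score includes the training points. But you'll have roughly a thousand or more training adhesions for at most nine inputs, and using the validation set to stop training limits memorization. Also, 60% of the scored points aren't used to fit the weights, and overfitting worsens those predictions, offsetting the gain on the rest. I'd expect a distortion of a percentage point or two at most, and summarizing over 500 sessions smooths out unlucky splits and starts.

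So the best single input, probably paxillin or vinculin, will explain a good part of the variance. How much depends on the function and on how correlated the two are. Having both will take you to about 65–67%, and from three inputs through nine the best-subset curve will be essentially flat. An occasional F-test may flag a tiny increment, given so many points and comparisons, but it won't resemble the step from completing the pair.

Subsets missing one or both may still do fairly well, because other adhesion proteins can act as correlated stand-ins. They'll fall short of the ceiling, though, and their contribution will vanish once paxillin and vinculin are included. In all six datasets, expect a rise over the first two inputs and then a plateau near two thirds.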